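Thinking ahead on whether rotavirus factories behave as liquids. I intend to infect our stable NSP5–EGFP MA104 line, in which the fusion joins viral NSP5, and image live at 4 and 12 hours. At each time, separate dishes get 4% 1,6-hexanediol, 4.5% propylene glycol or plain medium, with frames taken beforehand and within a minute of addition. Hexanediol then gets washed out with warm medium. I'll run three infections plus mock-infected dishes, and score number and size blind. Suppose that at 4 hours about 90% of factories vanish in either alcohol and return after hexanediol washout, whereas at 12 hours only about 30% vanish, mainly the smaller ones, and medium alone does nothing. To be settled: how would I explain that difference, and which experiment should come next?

The likely explanation is that factories start as liquid condensates and mature into a more gel-like state. Next, run FRAP at 4 and 12 hours on size-matched factories, expecting slower, less complete recovery late.

Rapid, reversible dissolution suggests weak, readily exchanged contacts early on, and two alcohols agree while medium does nothing. Resistance in larger, late factories suggests more stable contacts, perhaps from NSP5 phosphorylation or accumulating RNA. The tag or extra NSP5 might shift the condensation threshold, but the same line serves both times, with viral NSP5 present throughout, so it is an unlikely source of a 90% versus 30% difference. FRAP will test directly whether molecular exchange slows with age.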